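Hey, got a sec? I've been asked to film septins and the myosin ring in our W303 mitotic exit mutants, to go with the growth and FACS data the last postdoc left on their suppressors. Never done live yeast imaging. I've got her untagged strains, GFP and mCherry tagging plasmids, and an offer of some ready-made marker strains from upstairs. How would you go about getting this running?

I'd tag her strains yourself, so the movies match the growth and FACS data. Borrow the upstairs strains to learn the microscope, but sequence BUD4 in both sets before using them for results. W303 has a frameshift that truncates Bud4, and septin labs often repair it to stabilize split rings. With some suppressors, repaired cells clear septins, constrict and form colonies yet fail to divide by FACS. If you need repaired strains to see splitting, run movies, FACS and spots with both alleles, covering wild type, mutant, suppressor alone and suppressed mutant. Don't substitute a BUD4 deletion, which can itself let septins clear.

Start with Myo1-GFP and Shs1-mCherry, tagged C-terminally at their own loci, in wild type, one mutant and its suppressed version. Recover temperature-sensitive strains at 23 to 25°C, check the junctions by PCR and keep two clones each. Then repeat her spot tests and FACS beside the untagged parents, because tags can be harmless in wild type yet troublesome in mutants. If they differ, test each tag alone and try another, such as Cdc10.

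Grow cells to early log phase in filter-sterilized synthetic complete medium with about 100 mg/l adenine, since ade2 strains otherwise accumulate fluorescent pigment. Coat a glass-bottom dish with 1 to 2 mg/ml concanavalin A, rinse, settle the cells for ten minutes, and replace the liquid with fresh medium. A sealed 2% agarose pad made in medium is better if daughters float away, and microfluidics is worthwhile for switching media.

Use a widefield or spinning disk microscope with a 60x or 100x oil objective and hardware autofocus. Try five to seven planes 0.7 µm apart, every two minutes for three hours, with low power and exposures of 100 to 200 ms. Constriction takes only about five to eight minutes, so use one-minute intervals to measure its speed. For temperature shifts, preheat the chamber and objective for at least an hour and measure the temperature in the dish, since a cool objective can let mutants escape arrest.

Spend your first session on wild type, checking that imaged cells divide as fast as those in an unilluminated field. Then score septins, constriction and rebudding separately in about 50 cells per strain across three days, always including the unsuppressed mutant. Class septin collars as split, cleared or persistent, since rescued cells often lose septins without forming two rings.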